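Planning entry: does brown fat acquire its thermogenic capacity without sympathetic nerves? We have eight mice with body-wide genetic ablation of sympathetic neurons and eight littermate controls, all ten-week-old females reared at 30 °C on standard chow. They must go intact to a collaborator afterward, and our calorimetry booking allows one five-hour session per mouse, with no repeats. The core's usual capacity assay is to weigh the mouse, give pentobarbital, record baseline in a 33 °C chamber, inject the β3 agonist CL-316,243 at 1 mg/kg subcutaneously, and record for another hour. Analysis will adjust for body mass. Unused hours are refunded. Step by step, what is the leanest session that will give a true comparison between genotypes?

The quantity being compared is oxygen consumed by stimulated brown fat, which depends on the circulation delivering both agonist and oxygen. Weighing disturbs neither, but pentobarbital does. It depresses blood pressure and breathing, and mice lacking sympathetic neurons throughout the body have lost a principal means of compensating. They could absorb the subcutaneous dose slowly and perfuse their brown fat poorly, producing a small response from competent tissue. Baseline subtraction and mass adjustment would not repair that. An anesthetic death would also break the commitment to the collaborator.

Anesthesia mainly buys a quiet trace, and a selective β3 agonist works well in conscious mice. The price is movement and injection stress, which may itself differ by genotype. However, handling effects largely fade within an hour, whereas CL-316,243 acts for several. Reading quiet intervals after that hour makes a separate vehicle injection unnecessary. The 33 °C chamber suits an anesthetized animal, but would add heat stress to an awake one, so the rearing temperature is appropriate.

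At the adipocyte, the agonist bypasses the missing nerves. Denervation could change receptor sensitivity, but 1 mg/kg should be near saturation. White fat also responds, chiefly by supplying fuel, so the result remains a whole-animal estimate of brown fat capacity. Rearing at 30 °C will make responses modest in both groups, which argues for a properly settled baseline. Age, sex and diet are already matched.

Run the mice awake, because pentobarbital poses a credible, though unproven, risk of genotype-specific bias and death. Weigh, allow two hours at 30 °C, and take baseline from quiet intervals in the final half hour. Inject CL-316,243 at 1 mg/kg subcutaneously and record for 90 minutes. Compare the rise in resting oxygen consumption at 60–90 minutes, adjusting for mass, and release the remaining time. I am fairly confident this comparison is sound.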